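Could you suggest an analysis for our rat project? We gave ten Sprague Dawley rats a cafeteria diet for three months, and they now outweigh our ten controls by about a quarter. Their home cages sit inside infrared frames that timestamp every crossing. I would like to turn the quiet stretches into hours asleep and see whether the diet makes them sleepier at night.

Your groups differ in body size, which could change how the frames register them. In diet-induced obese mice, scoring quiet stretches can erase extra sleep visible on EEG, whether the cutoff is 20, 30, 40 or 50 seconds. Diet can also alter sleep without correspondingly altering movement.

Present your crossings as locomotor activity, and measure sleep with EEG/EMG. The evidence comes from male C57BL/6J mice, so check rats by recording both signals together. Trust the frames only if their error, beam sleep minus EEG sleep, differs between diets by much less than your expected effect in each light phase.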